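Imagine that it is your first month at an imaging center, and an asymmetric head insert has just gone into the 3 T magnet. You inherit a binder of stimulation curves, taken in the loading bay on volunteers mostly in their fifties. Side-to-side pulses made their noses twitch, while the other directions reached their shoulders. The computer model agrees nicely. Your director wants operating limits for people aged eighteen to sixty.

Which axis gets your scanner time? Pick the one that made noses twitch. Its threshold could come out more than a third below the binder's, even with a matching model and two reasonably behaved axes.

Think about where those heads were. Nobody imaged them, and shoulders only let you err so far inward, so they probably sat too far out. For the side-to-side axis, every centimeter outward buys something like 20 mT/m. Now think about whose heads they were. Thresholds go up with age, again most on that axis. Your eighteen-year-old, slid all the way in, gets neither advantage.

So book twenty to thirty people covering your whole age range. Put them in the actual RF coil, as deep as you will ever scan, and take a localizer to measure from glabella to isocenter. Turn up the amplitude until they first feel it, at several rise times. Fit the yes-or-no answers logistically, accounting for age and position, and set your limit for the young, deeply placed participant.

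My numbers describe just one coil, so also test two and four centimeters out and learn your own slope.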